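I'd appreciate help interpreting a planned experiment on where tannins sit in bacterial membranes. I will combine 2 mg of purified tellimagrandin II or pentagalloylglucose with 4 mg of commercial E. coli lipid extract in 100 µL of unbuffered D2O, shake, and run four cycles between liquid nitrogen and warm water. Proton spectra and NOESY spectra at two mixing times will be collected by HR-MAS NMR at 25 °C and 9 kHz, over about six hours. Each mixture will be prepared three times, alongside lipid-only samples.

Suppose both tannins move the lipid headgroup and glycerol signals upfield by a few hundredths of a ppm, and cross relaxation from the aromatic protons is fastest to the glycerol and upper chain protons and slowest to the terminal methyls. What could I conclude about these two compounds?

The first thing I'd consider is whether the aromatic signals would still belong to intact tannins, since both compounds can hydrolyse or oxidise. Those reactions are fastest with alkali, prolonged heat or enzymes. A solvent-extracted lipid preparation should carry little enzyme activity, and roughly 20 mM tannin in unbuffered D2O should be mildly acidic to neutral. Brief thaws and a few degrees of heating from spinning add little stress. A substantial fraction would have to decompose to dominate the cross peaks, which is unlikely in six hours. Comparing the first and last proton spectra would reveal changes such as a new gallic acid singlet.

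The handling also affects what the tannins can reach. Freezing and thawing exposes both leaflets, and spinning packs the vesicles, in a mixture containing roughly one tannin per two or three lipids. The lipids should remain fully hydrated, so this is unlikely to invent an interfacial preference, although the result describes a heavily loaded membrane.

Spin diffusion and lipid motion can also produce cross peaks to protons far from a molecule's average position. These would mostly blur your profile, and would be unlikely to create a maximum at the glycerol region that agrees with the shift changes. Rates normalised for proton number, with the same ranking at both mixing times, are adequate for a qualitative location.

You could conclude that both tannins associate with these bilayers and that their aromatic groups sit mainly at the interface, around the glycerol backbone and upper chains, with little occupation of the core. The upfield shifts fit ring-current shielding by those groups. This is a time-averaged location in a model membrane, and it would not by itself establish which tannin binds more tightly or whether either crosses the outer membrane of living E. coli.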